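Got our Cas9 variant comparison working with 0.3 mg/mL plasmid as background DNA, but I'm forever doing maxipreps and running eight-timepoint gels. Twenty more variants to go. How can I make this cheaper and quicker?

The biggest saving is to screen all twenty at two timepoints and keep full time courses for the interesting ones.

1. Choose the times from your existing curves, one near the reference enzyme's half-time and one about five times later. Run each variant with and without background, and add a late no-background sample to catch poorly active preps.
2. Shrink reactions to 10 µL and quench 3 µL samples. Each then uses 3 µg of plasmid, so twenty variants in triplicate need only 180 µg, plus controls.
3. Make one pooled batch of background. A single gigaprep, homemade or outsourced, gives several milligrams and removes batch variation.
4. Start and quench with a multichannel pipette in PCR strips, and load wide gels with the reference enzyme on each.

Commercial salmon or herring sperm DNA is much cheaper, but it isn't a direct swap. At the same mass, sheared genomic DNA can inhibit far more than plasmid, leaving wild type at a low plateau and PAM-relaxed variants with no detectable product. Its diverse sequences, many ends and any single-stranded material or RNA may trap Cas9. Titrate it first (try 0, 0.01, 0.05 and 0.2 mg/mL) against your plasmid with wild type and your most inhibited variant, comparing both rate and plateau, and pick a dose where both still cut. For only twenty variants, I'd keep the plasmid so your existing data stay comparable.

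If gels remain the bottleneck, a fluorescently labelled substrate lets you send whole plates for capillary fragment analysis. A plate-reader beacon assay is worth developing if more variants are coming, though it usually reports binding.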